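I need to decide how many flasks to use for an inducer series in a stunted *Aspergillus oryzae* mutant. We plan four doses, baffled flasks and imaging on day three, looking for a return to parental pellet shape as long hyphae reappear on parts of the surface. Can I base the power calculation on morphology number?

That endpoint is a composite. If its parts shift in opposition, the net effect may be zero, however much I replicate. An antibody binding both singly and doubly phosphorylated protein can likewise give a steady band while a drug converts one into the other.

Here the parts are aspect ratio and solidity, and I could fill the shaker only to conclude "no rescue".

In *A. niger*, morphology number can stay flat because patchy regrowth lowers solidity, offsetting rounder pellets. For *oryzae* that's only a suspicion, so I'll plot both separately in a pilot and inspect the edges before counting lower solidity as harm. Then I'll set replication from flask-to-flask variation in diameter, aspect ratio and pelleted percentage, and rank doses on those gaps from the parent.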